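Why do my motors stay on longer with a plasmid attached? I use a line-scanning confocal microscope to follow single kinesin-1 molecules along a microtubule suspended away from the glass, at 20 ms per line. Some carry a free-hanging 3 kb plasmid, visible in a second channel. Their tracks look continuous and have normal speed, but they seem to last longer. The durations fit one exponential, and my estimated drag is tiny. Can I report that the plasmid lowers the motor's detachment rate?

Not from those tracks alone, because they measure the time until the motor escapes, which can include several attachments. The plasmid makes a detached motor diffuse much more slowly, giving it more opportunity to rebind. Diffusing a distance x takes about x²/(2D), where D is the diffusion coefficient. For 50 nm and a few µm²/s, that is under a millisecond, so your scan would miss the gap. Merged runs also remain exponential.

Fit the plasmid-carrying and empty motors separately with the same minimum duration, and bootstrap R = τ_cargo/τ_bare. Assuming brief gaps and an unchanged intrinsic detachment rate, p = 1 − 1/R is the probability that cargo turns an escape into a hidden rebinding. A ratio near 1.5 is plausible for DNA of this size and requires a p of only one third.

The evidence for that size and mechanism is limited, so test them. Confirm that plasmid alone does not bind microtubules, then try shorter DNA or higher salt, which should reduce R. Meanwhile, report a longer apparent run duration, with the bare value beside it.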